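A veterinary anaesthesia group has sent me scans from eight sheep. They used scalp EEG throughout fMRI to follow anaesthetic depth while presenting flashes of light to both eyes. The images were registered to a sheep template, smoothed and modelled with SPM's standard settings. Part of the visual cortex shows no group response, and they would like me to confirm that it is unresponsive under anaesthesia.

Those electrodes and wires stayed on during imaging, which makes me wonder whether the silent cortex reached the statistics at all. Local darkening can push tissue under SPM's cutoff of 80% of global mean intensity. Losing it in one sheep loses it for all eight, however generous my p-value.

I'll begin by viewing each animal's mask and the group mask on the template, measuring the share of visual cortex included. Then I'll search the mean functional images for matching shadows near the wiring.

If masked-out tissue still carries signal, each sheep's smoothed volumes get multiplied by G / M, where M is its smoothed mean and G averages all eight means. Near-zero M needs a guard. After refitting animal and group models, I'll measure coverage again. Identical wiring might produce a shared shadow that survives, in which case I'll relax the intensity cutoff within an explicit sheep brain mask.

I can't assume this sparsely supported correction transfers to sheep. I'll regress responses on 1 − M / G and examine temporal signal-to-noise, which scaling leaves unchanged. Without usable signal, my answer is "not assessable".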